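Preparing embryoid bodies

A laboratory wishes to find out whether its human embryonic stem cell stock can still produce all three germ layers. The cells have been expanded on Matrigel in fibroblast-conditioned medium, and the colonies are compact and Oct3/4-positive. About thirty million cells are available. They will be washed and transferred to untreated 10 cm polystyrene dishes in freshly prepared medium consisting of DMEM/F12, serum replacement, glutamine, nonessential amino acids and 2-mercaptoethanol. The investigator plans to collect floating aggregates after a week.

Untreated polystyrene can support attached growth when sparse human ES cells receive both fibroblast-conditioned medium and a continuous supply of the ROCK inhibitor Y-27632. Their junctions weaken, and they settle as separate cells. The differentiation medium here is unconditioned and contains no inhibitor, so ordinary suspension culture is appropriate.

1. Inspect the starting colonies and remove visibly differentiated regions. Reserve some undifferentiated cells as a reference for later marker measurements.
2. Lift the colonies with collagenase or dispase and break them gently into small clumps. Cells that retain their neighbors survive much better than single cells.
3. Let the clumps settle in a tube, remove the liquid, and wash twice in differentiation medium to clear the enzyme and old medium.
4. Dissociate a small aliquot for counting. Distribute the remaining clumps at about ten million cells per 10 cm dish, in 10–15 mL of medium.
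5. Incubate at 37 °C with 5% CO₂. Look for rounded, floating aggregates over the next two days. Some dead cells and debris are normal.
6. Feed every other day. Transfer the suspension with a wide-bore pipette, allow the aggregates to sink, replace the liquid, and return them to the dish.
7. Collect the aggregates by settling after a week. Extract RNA from one portion, and plate the rest on gelatin in serum-containing medium for about another week of outgrowth.
8. Check that Oct3/4 and Nanog expression has fallen relative to the reference. Stain the outgrowths for markers of each germ layer, such as βIII-tubulin for ectoderm, smooth muscle actin for mesoderm and SOX17 for endoderm. Include controls without primary antibody.

Clear staining for all three lineages supports the conclusion that the stock has retained its differentiation potential.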